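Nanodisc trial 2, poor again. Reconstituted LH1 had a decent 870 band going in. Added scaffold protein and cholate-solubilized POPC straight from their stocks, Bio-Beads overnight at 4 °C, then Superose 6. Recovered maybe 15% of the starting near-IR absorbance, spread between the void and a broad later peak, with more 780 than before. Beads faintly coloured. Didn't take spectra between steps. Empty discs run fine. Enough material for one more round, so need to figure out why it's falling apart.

My best bet is that the cholate stock broke up LH1 before discs could form. The extra 780 means released bacteriochlorophyll, and reconstituted rings are detergent sensitive, especially without carotenoid. I see three suspects, in order.

1. Detergent shock on mixing would make 870 fall before beads go in, with 820 or 780 rising. I'd premix lipid, scaffold and buffer at the lowest cholate that stays clear, around 12 to 15 mM, then chill and add LH1 last.
2. The beads may strip pigment, though faint colour could just be pigment already released. I'd add about 0.5 g/mL in portions over three to four hours, then remove them.
3. The scaffold may be too small, which could explain the void. LH1 is roughly 11 to 12 nm across, too big for MSP1D1 and tight even for MSP1E3D1. I'd use MSP2N2, with less lipid than for empty discs.

Before committing the rest, I'll test small aliquots with buffer alone, cholate/POPC, scaffold alone, and the full mix with and without beads. Spectra immediately, at one hour and overnight should locate the loss. In the real run, I'll scan after every step and follow 870 in the fractions.

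If the polypeptides are engineered, I'll match the buffer-only aliquot's salt to the full mix, since modest salt can block a weak variant's assembly, though it may not harm formed rings. If that aliquot loses 870, I'll try stocks in Tris without added salt.

If even minimal cholate destroys the band, I'll dissolve the lipid in DDM and allow longer with the beads. If that also fails on an aliquot, proteoliposomes are the safer use of what's left.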